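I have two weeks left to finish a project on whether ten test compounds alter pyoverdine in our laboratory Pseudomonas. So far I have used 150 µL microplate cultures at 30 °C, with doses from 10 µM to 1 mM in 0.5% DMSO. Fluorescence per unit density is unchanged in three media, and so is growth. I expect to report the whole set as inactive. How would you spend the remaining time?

Spend it on flask cultures. All three media were tested in wells, where a poor oxygen supply can cap production and may mask even a large decrease. This is thinly documented, so treat it as a possibility to test in your strain.

In the first week, choose one of your media and record growth curves in plates and in 50 mL conical flasks holding just 5 mL, shaken at around 180 rpm. Keep that fill low, because it provides the aeration. Pick harvest times that represent the same growth phase.

In the second week, run all ten compounds at 1 mM in both vessels, from shared inocula, at 30 °C with 0.5% DMSO. Include at least three biological replicates, compound-only blanks and DMSO controls for each vessel. Express blank-corrected supernatant fluorescence per unit density as a fraction of that vessel's control, with a confidence interval.

Call a compound inactive under these conditions when neither interval allows a meaningful change. Where the vessels disagree, present both results and plan a concentration series in the responsive one. Should time run out, limit your conclusion explicitly to microplates.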